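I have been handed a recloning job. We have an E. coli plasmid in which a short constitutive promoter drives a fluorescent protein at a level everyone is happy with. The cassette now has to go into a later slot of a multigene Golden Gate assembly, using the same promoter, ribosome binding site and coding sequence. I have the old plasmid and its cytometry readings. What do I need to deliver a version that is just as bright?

Those readings arise from RNA polymerase gripping DNA that extends upstream of the -35 box, right where my assembly scar sits. A new slot changes those four bases, which could cost me tenfold or more despite identical parts. So I will keep the old junction if possible. Otherwise, I will measure each junction I need, insert 36 random bases between scar and promoter in the worst one, and screen about two plates for clones matching the old plasmid. I will retest and sequence those. Simply designing a neutral spacer is unreliable.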